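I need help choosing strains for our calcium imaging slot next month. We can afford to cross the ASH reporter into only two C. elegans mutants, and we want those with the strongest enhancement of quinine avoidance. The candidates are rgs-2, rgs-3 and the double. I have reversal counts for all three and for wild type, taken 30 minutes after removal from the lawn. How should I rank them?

Ordinarily you would rank by difference from wild type, but at one time point even the sign can mislead. The singles have passed from apparent insensitivity to hypersensitivity by roughly 30 minutes, while the double needs 45 to 60, so you might wrongly discard it. Before crossing, test separate groups of all three mutants and wild type at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine. Subtract time-matched wild-type fractions and choose from the full curves, extending any still rising. Support for these timings is slim, so let your curves set the imaging times too.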